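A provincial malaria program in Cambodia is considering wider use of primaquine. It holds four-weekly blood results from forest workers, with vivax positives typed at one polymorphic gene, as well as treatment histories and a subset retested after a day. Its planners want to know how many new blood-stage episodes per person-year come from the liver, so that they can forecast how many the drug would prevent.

The episode count depends on episode length, as the origin of the data shows.

Suppose episodes of a genotype begin at rate h, last d on average, and are detected with probability q per sample. When overlap is rare, the positive fraction is

p ≈ q × h × d, so h ≈ p/(q × d).

Retesting informs q, but p then fixes only the product of h and d. Separating them requires the pattern over time. Persistence produces clusters of matching positives, and so do relapses sharing that genotype. One 90-day infection can thus pass for three 30-day episodes, and the fit tends to prefer such splitting. As d falls, h rises, and the extra episodes are labeled relapses. Reading their number straight from the posterior probably exaggerates what primaquine could prevent, even when the interval is narrow.

The procedure follows from this.

1. Build the prior for q from the retests, starting near 0.5.
2. Specify genotype acquisition, relapse and liver-clearance rates, and Weibull durations of shape k and scale d/Γ(1+1/k). Sample parameters and episode boundaries jointly by MCMC, incorporating treatment and prophylaxis.
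3. Above all, simulate the workers' schedule across values of d, k, q and relapse rate, taking d to several times its estimate. Refit with the same priors and plot estimates against truth. Retain every setting that yields estimates resembling the real ones.
4. Tally consecutive positives, fit without relapses, and refit using alternate visits. Mostly solitary positives and an equally short no-relapse estimate suggest brief episodes, though low q also fragments runs.
5. Forecast under every retained setting, using its true simulated relapse count and keeping individual recurrence labels probabilistic.

Unless long durations are recovered, tell planners that fitted duration is a probable lower bound, time to relapse is probably too short, and relapse counts are probably too high. This tendency is known from one model family with constant relapse rates and detectability, so it is not guaranteed, and the example does not justify dividing by three.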